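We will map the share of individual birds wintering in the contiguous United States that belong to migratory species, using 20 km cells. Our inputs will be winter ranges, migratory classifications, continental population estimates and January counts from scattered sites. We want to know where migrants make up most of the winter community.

Our starting estimate will be migratory species divided by all species in each cell. Although fits are often modest, this equal weighting usually tracks proportions of wintering individuals better than weighting by population over range area.

We will build both versions with identical species sets and regress each on migrant shares from held-out, unrounded, effort-corrected counts, examining R² and how near the slope is to one.

Equal weights will stay if they match or beat population weights. We will try population weights if clearly superior, and commission local counts if neither fits adequately.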